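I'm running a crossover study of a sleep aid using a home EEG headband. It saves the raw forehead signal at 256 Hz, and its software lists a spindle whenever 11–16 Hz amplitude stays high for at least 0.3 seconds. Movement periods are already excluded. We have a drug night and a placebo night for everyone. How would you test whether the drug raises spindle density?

That 11 Hz edge sits right beside frontal alpha. A brief, large 10 Hz burst spills energy across it, so extra alpha could masquerade as extra spindles.

Keep the software's timestamps, but extract four raw seconds around each. Read a time-frequency spectrum at the event's strongest moment and seek a distinct peak across 6–20 Hz, since filtering or searching from 11 Hz would conceal slower peaks. Run your paired comparison on events peaking at 11–16 Hz, and report the density of the others alongside it for both nights.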